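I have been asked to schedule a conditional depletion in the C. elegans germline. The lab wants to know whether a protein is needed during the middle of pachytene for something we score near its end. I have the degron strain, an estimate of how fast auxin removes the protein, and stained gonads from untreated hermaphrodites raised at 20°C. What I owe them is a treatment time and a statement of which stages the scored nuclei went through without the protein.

Both answers depend on how fast nuclei move through the particular stretch we care about. One row per hour is tempting, but it averages everything from meiotic entry onward. Nuclei slow down, and an exposure based on that rule would be about a third too short here.

I will first fix my starting and scoring rows, counting back from the point where pachytene ends and rows narrow to two nuclei. Then I will divide the path at 20 and 12 rows from that landmark and calculate:

Hours = early rows/1.2 + mid rows/0.79 + late rows/0.57 + depletion lag.

If the path is about equally mid and late, 0.68 rows per hour will do, so ten rows need about 15 hours before adding the lag. To locate nuclei when they lost the protein, I will subtract the lag from the exposure and work backward, multiplying the hours in each region by its rate.

I also have to define "middle" carefully. Pachytene roughly doubles in length during the day after L4 and keeps growing. I will count its rows in age-matched gonads at both onset and dissection, and give both fractional positions, which can differ by about 20 percentage points.

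How far can I trust the rates? They come from small samples in one background without auxin, with the last few rows extrapolated. To check, I will photoconvert about three rows of Dendra2-H2B nuclei at my starting position with 405 nm light, recover the worms on auxin, and image after about 10 hours. The shift of the band's center over elapsed time is my rate. I need at least five gonads per region and biological replicates, with longer paths measured in pieces. EdU would be too spread out by late pachytene.

Failing that, I will add dissections a few hours before and after my estimate. Males, old or sperm-depleted worms, another temperature, or altered progression or ovulation would require fresh measurements.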